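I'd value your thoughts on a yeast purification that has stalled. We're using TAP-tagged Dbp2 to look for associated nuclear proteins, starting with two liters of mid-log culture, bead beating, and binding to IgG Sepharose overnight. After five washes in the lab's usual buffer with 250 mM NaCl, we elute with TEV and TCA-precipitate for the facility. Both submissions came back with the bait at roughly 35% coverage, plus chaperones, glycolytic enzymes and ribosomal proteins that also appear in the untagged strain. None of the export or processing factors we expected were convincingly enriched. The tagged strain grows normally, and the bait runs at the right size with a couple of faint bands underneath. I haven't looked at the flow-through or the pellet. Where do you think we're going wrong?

My best bet is that overnight binding and 250 mM washes strip Dbp2's transient, often RNA-mediated partners. Try 100 to 150 mM potassium acetate with 0.1% NP-40, one hour of binding and three quick washes, ideally on magnetic IgG beads.

Next, the chromatin-associated pool may be in your pellet. Before resubmitting, blot equivalent amounts of lysate, pellet, flow-through, eluate and post-TEV beads. If the pellet dominates, cryogrind, treat with DNase I (which needs magnesium) and spin more gently. The faint bands suggest minor proteolysis, which speed and fresh inhibitors should limit.

Check a small pilot for Yra1 enrichment over the untagged strain, leaving out RNase and Benzonase. From lysis onward, compare 5 mM magnesium, 1 mM EDTA instead, and magnesium plus ATP or AMP-PNP. EDTA may retain partners by stalling ATP hydrolysis. Nucleotide recruits some helicase partners and displaces others, so submit samples with and without it. If the pilot fails, crosslink cells with 0.5 to 1% formaldehyde for ten minutes, or use TurboID.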